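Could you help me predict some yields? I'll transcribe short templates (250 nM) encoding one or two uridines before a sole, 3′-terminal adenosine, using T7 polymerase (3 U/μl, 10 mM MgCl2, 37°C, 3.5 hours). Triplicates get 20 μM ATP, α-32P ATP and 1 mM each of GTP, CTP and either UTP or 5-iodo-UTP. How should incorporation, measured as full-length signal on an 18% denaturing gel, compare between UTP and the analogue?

Because your only adenosine is at the 3′ end, a transcript normally becomes radioactive only after the polymerase has passed every uridine position. Each full-length product carries one label, so band intensities compare molar yields directly.

The polymerase could in principle bypass the analogue by inserting CTP or GTP opposite the template adenine. To mislead you, that would have to rival correct incorporation. However, iodine at C5 leaves the base-pairing face intact, and T7 polymerase tolerates substituents there well, so 1 mM iodo-UTP should easily outcompete mismatches. A lane lacking both UTP and the analogue would show the upper limit of bypass and should be nearly blank. Iodinated transcripts should also run slightly more slowly. The low ATP concentration may limit terminal addition, but it does so in both reactions and is unlikely to distort the comparison much.

I would expect strong full-length signal with 5-iodo-UTP, comparable to or slightly below that with UTP, at roughly 70–100% of the control. Two uridines may lower the yield a little more than one, particularly if they are adjacent or near the transcription start, but both templates should work well. Remember to quantify the slightly shifted band as full-length product.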